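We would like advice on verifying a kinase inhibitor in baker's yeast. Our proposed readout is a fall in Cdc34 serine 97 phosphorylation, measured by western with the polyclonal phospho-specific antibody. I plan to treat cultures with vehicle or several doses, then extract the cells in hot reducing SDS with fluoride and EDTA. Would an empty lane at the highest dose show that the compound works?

It would not, because that extraction leaves this site undetectable without any drug, fluoride and EDTA notwithstanding. Glass-bead lysis gives a band, so start there with your vehicle control.

Harvest at 4°C and immediately freeze in liquid nitrogen. After a water wash, suspend the cells in 300 µl of 50 mM Tris-HCl pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF and protease inhibitors. Beat with 0.5 mm acid-washed glass beads for about three one-minute rounds, aiming for 5 µg/µl. Load around 50 µg in Laemmli buffer, omitting heat as insurance, and blot for phosphorylated and total Cdc34.

If the vehicle lane is blank, check the antibody with a phosphorylated standard, and spike some in before lysis to test recovery. If the band also appears in a viable mutant lacking the site, resolve that cross-reaction first. If it appears with vehicle and is missing from the mutant, run the doses by bead lysis and judge the compound by the ratio of phosphorylated to total Cdc34.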